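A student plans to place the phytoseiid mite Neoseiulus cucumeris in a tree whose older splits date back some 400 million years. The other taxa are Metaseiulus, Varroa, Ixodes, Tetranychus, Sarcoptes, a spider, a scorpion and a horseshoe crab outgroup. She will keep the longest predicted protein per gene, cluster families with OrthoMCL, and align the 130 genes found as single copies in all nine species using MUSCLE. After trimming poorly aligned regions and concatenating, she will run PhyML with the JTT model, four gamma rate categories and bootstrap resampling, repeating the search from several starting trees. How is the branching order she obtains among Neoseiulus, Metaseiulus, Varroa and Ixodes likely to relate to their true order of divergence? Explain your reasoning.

Her tree is very likely to match the true order of divergence. Neoseiulus and Metaseiulus should be sisters, Varroa should be sister to that pair, and Ixodes should be sister to all three, with bootstrap support at or near 100%.

Neoseiulus and Metaseiulus both belong to the family Phytoseiidae. Varroa belongs to a different family within the same order, Mesostigmata. Ixodes is a tick, in a separate order of the Parasitiformes. These splits are well spaced, by roughly tens of millions of years or more, so each internal branch had time to accumulate many shared substitutions.

One might ask whether 130 genes are too few, or too unusual, to represent the genomes. Gene choice changes a topology mainly when internal branches are short, so that genes disagree and a slight bias can outweigh the historical signal. Here the intervals are far too long for incomplete lineage sorting to matter. At a rough 200–400 retained residues per gene, she will have about 25,000–50,000 aligned positions, far more than these splits require. Universal single-copy genes do favour conserved housekeeping functions, but that helps, because they align reliably, saturate slowly and are less often confused with paralogues. A few misleading genes would be outweighed, and a different set of 130 should give the same arrangement.

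The difficult parts of chelicerate phylogeny lie deeper, such as whether the fast-evolving Tetranychus and Sarcoptes lineage is sister to the Parasitiformes. A simple model like JTT with gamma rates can affect those nodes, but moving them would not reorder these four taxa. Trimming limits alignment noise, and several starting trees make a poor local optimum unlikely with only nine species.

She should recover (((Neoseiulus, Metaseiulus), Varroa), Ixodes), with the tick diverging first and the two phytoseiids last.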